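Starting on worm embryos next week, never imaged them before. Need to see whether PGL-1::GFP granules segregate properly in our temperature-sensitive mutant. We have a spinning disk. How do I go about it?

Film live one-cell embryos through first division, alongside wild-type PGL-1::GFP at the same temperature.

1. Maintain both strains at 15 °C. Shift L4s to 25 °C overnight, or adults for 30 to 60 minutes if the allele acts quickly or causes sterility. Include unshifted controls.
2. Cut five to ten gravid adults near the vulva in about 5 µl of egg buffer on a coverslip.
3. Invert gently onto a 2% agarose pad and seal with Vaseline. For fragile embryos, use 20 to 25 µm spacer beads, or image in utero if eggshells are permeable.
4. Using transmitted light, find embryos whose two pronuclei haven't met. Division follows within roughly 15 minutes.
5. At 60x, start with low 488 nm power, 100 ms exposures and 15 planes 1 µm apart every 20 to 30 seconds.
6. Collect 10 to 15 embryos per condition over three days, measuring the fraction of granule fluorescence in the posterior half just before cleavage.

Normally, granules disappear from the anterior and end up in P1, the smaller posterior cell. Measure temperature at the sample, since overheating can dissolve them even in wild type.

Spend your first session practising on controls. If they divide slowly or arrest, reduce light and compression.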